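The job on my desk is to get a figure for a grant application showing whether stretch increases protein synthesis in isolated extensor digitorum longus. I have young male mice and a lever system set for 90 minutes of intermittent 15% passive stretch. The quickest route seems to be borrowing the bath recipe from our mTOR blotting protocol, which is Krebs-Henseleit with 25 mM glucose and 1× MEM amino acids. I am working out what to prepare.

A rushed figure could say that stretch turns on mTOR but cannot increase synthesis, and that conclusion would be wrong. The borrowed recipe gives a p70S6K Thr389 response without a detectable synthesis response. The same muscle, stretched the same way in high-glucose DMEM, gives both. Our blotting protocol therefore offers no assurance about the measurement I need. What accounts for the difference is still unknown, but I can choose a medium without solving that.

So high-glucose DMEM goes at the top of my list. I need enough for a fresh bath every 30 minutes, warmed to 37 °C and supplied with 95% O₂ and 5% CO₂. Each mouse will provide a stretched muscle and an unstretched one, both in DMEM. I will give them ³H-phenylalanine over the closing 30 minutes and plot the label incorporated per milligram of protein, pair by pair.

If the application needs a signaling panel, it should reflect the same conditions. I will make fresh blots from DMEM-incubated muscles and book the scintillation counter for the main figure.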